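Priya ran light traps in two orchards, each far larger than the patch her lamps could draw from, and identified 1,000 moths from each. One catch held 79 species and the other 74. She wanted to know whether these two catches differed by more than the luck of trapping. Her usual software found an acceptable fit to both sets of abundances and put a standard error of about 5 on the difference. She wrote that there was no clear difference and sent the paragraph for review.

The reviewer confirmed that the software used Fisher's variance, approximately α ln 2 for each count. That formula badly understates uncertainty when a small sample is extrapolated to a regional total. Priya, however, compared observed counts from equal catches, which is a proper use of it.

Solving s = α ln(1 + n/α) for each catch of n moths and s species gives α values near 20 and 18. The difference has standard error √(0.69 × 38), about 5, so a gap of five species is unremarkable. Her paragraph was approved unchanged.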